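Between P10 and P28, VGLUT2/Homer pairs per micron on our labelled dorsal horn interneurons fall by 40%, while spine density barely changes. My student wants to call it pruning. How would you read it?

I would call it a fall in VGLUT2/Homer pair density for now. Pruning implies that synapses were removed, and my first suspicion is dilution by growth. If dendrites lengthened by about 67%, the same number of synapses would give your 40% drop. Reconstruct several cells per mouse at each age and estimate total pairs per cell.

Stable spine density doesn't settle it, because growing dendrites can add spines, and many excitatory synapses on dorsal horn interneurons sit on shafts. Split your existing counts into spine and shaft synapses, and count all Homer puncta regardless of partner.

If Homer density holds while the VGLUT2-paired fraction falls, suspect a change in input composition or VGLUT2 expression. Adding VGLUT1 would help, since myelinated afferent and corticospinal inputs are maturing over this period. Also compare puncta brightness in the surrounding neuropil to catch poorer staining in older tissue, and check that your label marks the same cell population at both ages.

Homer can also miss synapses on some cells, notably GRPR neurons, even when the neuropil stains well. Whether this varies with age is unknown, so if more spines lack Homer at P28, check with a second marker such as PSD95.

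If total pairs and total Homer puncta per cell both fall, with mice as the replicates and spines clearly stained at both ages, your student has a good case for net synapse elimination. Selective pruning of one input remains possible even with stable Homer totals, but showing it would require labelling those axons independently of VGLUT2.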